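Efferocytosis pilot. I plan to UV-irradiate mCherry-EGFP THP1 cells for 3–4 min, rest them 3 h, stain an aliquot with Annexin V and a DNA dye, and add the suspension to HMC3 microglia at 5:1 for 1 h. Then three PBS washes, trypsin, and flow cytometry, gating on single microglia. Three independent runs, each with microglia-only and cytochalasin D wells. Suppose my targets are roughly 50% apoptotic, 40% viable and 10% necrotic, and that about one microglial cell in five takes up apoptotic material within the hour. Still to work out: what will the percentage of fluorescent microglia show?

I'll imagine that the percentage came out wrong while both controls looked clean. What could they miss? Cytochalasin D blocks engulfment of any target, so it cannot tell me whether the swallowed cells were apoptotic or alive, and both are fluorescent.

Each microglial cell is offered about 2.5 apoptotic, two viable and 0.5 necrotic targets. To push 20% up to 30%, viable cells would need to be eaten at roughly three quarters of the apoptotic rate. That seems unlikely in one hour, because unopsonized live THP1 cells expose little phosphatidylserine, carry inhibitory signals such as CD47, and are large meals. At a tenth of the apoptotic rate, they would add only one or two percentage points. Necrotic cells are few and tend to leak their soluble fluorescent protein, so I'd expect little from them either.

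Could attached or leftover THP1 cells masquerade as positive microglia? Washing, trypsin and singlet gating should remove most, and a substantial remainder would show in the cytochalasin wells. Could I instead miss real uptake? Phagosomal acid quenches EGFP, but mCherry should persist well over an hour, so I'd score on red without requiring both colours.

I therefore expect about 20% fluorescent microglia after subtracting the cytochalasin background, give or take a few points, and I'd read that as predominantly uptake of apoptotic material. It measures the fraction of microglia that ate, rather than the fraction of targets cleared, and the unsorted mixture is adequate for this pilot.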